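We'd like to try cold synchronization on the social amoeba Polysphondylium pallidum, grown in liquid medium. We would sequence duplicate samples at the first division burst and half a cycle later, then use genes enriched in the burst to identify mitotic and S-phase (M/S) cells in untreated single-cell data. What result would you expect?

You would be defining an ordinary state from cells fresh out of an extraordinary one, and dating their transcription by their behaviour. Recovery can alter expression, and transcripts can come and go before the behaviour appears.

Your burst sample might therefore be rich in growth genes, giving an inverted score. That is a risk in Dictyostelium, where the first division poorly reproduces normal M/S expression, probably because of the cold. For your species it is only a suspicion.

In Dictyostelium, the better contrast is 5–7 hours, ahead of the second division, against growth at 3 hours. You'll need to find your own hours. Sample hourly through two divisions, group genes by peak time, and test those groups against markers of the cytokinesis and translation clusters in untreated cells. If the pattern carries over, cytokinesis markers should peak shortly before the second division. In that case, contrast that window with the hour when translation markers peak.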